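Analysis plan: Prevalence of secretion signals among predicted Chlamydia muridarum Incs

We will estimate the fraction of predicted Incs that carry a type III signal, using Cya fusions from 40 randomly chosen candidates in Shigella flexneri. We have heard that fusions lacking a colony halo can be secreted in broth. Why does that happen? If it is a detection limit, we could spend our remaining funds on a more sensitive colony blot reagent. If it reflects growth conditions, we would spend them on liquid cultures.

**Choice of assay.** The cause has not been determined. The liquid assay may detect less protein, or broth may favor expression or secretion. A better colony reagent would be a bet on the first explanation, whereas liquid retesting works under either. We will fund the cultures. Most halo-negative Inc fusions are secreted in liquid, so a colony-only count would be expected to omit over a third of the positives.

**First stage.** Each construct will join roughly 30 upstream nucleotides and the first 20 to 40 codons to cya. Colonies of ipaB (SF620) and mxiD (SF401) transformants will grow overnight in contact with PVDF for Cya detection. A halo confined to ipaB counts as positive.

**Second stage.** All halo-negative constructs will be grown to exponential phase in both strains. Pellets and supernatants, the latter concentrated 25-fold relative to the former, will be immunoblotted for Cya. Every construct will be reprobed for cAMP receptor protein, whose retention in the pellet excludes lysis, and IpaD, whose release by ipaB confirms secretion.

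**Classification.** Failed expression, a failed control or release by mxiD leaves a candidate unresolved pending a repeat. Otherwise, a clear share of the fusion in the ipaB supernatant is positive. No band, or just a trace of a very abundant fusion, is "no signal detected".

Weak bands will be rerun alongside a known substrate and a comparably expressed cytosolic fusion. They count as positive only if ipaB-specific release clearly exceeds the cytosolic control. The rest are negative, unless the known substrate also fails, which requires another run. Where this comparison is unavailable, the band will be judged against its own pellet.

**Estimate.** Let H be the halo positives, L the additional liquid positives, and N those with no signal detected after retesting. We will list unresolved candidates separately and report (H + L)/(H + L + N) as the fraction of predicted Incs with a signal recognized by Shigella.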